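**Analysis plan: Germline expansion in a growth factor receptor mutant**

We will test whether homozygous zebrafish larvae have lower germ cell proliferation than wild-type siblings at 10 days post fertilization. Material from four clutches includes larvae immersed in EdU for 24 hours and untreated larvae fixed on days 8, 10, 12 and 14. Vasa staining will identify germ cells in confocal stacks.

Our primary outcome will be 100 × phospho-histone H3-positive germ cells / total germ cells per gonad, compared between stage-matched genotypes as a relative index. We will use tyramide amplification and count nucleus-wide staining, which should make roughly half of wild-type germ cells positive.

EdU will inform somatic comparisons only. Immersion can miss proliferating germ cells altogether, so labeled soma will not validate germline negatives. Because other groups' experience is mixed, we will check locally, treating absent EdU alongside increasing wild-type germ cell counts as assay failure.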